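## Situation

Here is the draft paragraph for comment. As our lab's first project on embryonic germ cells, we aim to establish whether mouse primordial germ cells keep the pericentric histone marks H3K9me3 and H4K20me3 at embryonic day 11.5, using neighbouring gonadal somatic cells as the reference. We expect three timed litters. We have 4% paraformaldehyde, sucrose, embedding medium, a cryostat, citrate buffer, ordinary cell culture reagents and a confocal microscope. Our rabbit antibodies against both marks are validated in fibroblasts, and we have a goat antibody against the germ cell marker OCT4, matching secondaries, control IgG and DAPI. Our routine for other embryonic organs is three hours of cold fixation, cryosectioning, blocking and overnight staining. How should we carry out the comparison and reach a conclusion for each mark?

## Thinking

The somatic neighbours share a slide, fixative and antibody drop with the germ cells, so they look like an ideal reference. What else separates the two populations, though? From general knowledge of these cells, their nuclei at this stage are larger, their chromocentres less distinct, and their chromatin is being extensively reorganised.

Size alone could dim the staining by spreading the same amount of mark through more volume. I can handle that by measuring enrichment over DAPI-dense regions in confocal stacks. Cell cycle differences might alter intensity too, particularly for H4K20me3, but seem unlikely to erase pericentric foci across a whole population.

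Epitope access is harder to dismiss. Different proteins packed around these histone tails could be crosslinked differently during three hours of fixation, hiding a mark in germ cells alone. Bright somatic neighbours would then make a false loss look convincing. Fibroblast validation and control IgG cannot detect that, and OCT4 staining only shows that an antibody enters the nucleus. Citrate retrieval might help, but a continued negative would remain ambiguous. More litters would simply repeat any bias.

So I need a preparation that exposes chromatin differently, and I need it from the outset, with only three litters. Dissociated gonads can be spread on slides in dilute paraformaldehyde with detergent, which loosens nuclei and removes much soluble protein while retaining histones. That needs little beyond the available supplies, and somatic cells still lie alongside. Extraction may weaken OCT4, so I would confirm on the first litter that germ cells remain identifiable.

I would therefore divide each litter between routine sections and nuclear spreads, stain each mark separately with OCT4 and DAPI, and compare pericentric enrichment between cell types, treating litters as replicates. Clear germ cell foci in both preparations mean retention. Foci in spreads alone favour retention with masking in sections. Masking is only a risk, but I would call a mark lost or reduced, with reasonable confidence, only if both preparations show that deficit beside well-stained somatic nuclei.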